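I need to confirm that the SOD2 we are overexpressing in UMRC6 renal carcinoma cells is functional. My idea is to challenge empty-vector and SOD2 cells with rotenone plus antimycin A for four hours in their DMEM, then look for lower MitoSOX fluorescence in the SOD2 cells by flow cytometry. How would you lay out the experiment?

You need a strong increase in the vector cells before you can see SOD2 suppress it, so plan the challenge in glucose-free DMEM. In some renal carcinoma lines, glucose keeps the four-hour inhibitor response near baseline, which could make active SOD2 look useless. Omitting glucose does little alone but lets the inhibitors produce a large signal, and extra SOD2 nearly erases that increase in at least one line.

The glucose effect isn't consistent across labs, so include both media:

1. Give vector and SOD2 cells vehicle or 0.5 µM rotenone plus 100 µM antimycin A for four hours, in matched DMEM with and without glucose.
2. Incubate with 5 µM MitoSOX for 30 minutes and rinse with PBS.
3. Remove dead cells from the analysis, since high SLC7A11 makes glucose starvation lethal within hours. Choose a viability dye without MitoSOX overlap, which excludes propidium iodide.
4. Compare each live-cell median with its matching vehicle.

Use normal DMEM if vector cells respond clearly there, and glucose-free DMEM if they respond only there. In that medium, accept a reproducibly much smaller rise in SOD2 cells as evidence that your enzyme works.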